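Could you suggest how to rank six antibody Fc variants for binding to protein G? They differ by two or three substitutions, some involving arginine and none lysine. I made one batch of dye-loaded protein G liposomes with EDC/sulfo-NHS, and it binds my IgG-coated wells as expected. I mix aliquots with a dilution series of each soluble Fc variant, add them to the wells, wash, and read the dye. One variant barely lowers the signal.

Go ahead with ordinary competition analysis. Amine coupling can distort a ranking when each variant is separately attached to liposomes, since loading and orientation may then differ despite identical lysines. Your variants stay in solution and all meet the same working conjugate, so retagging would gain nothing.

Verify the Fc concentrations, run replicates with parent, no-competitor and blocker-only controls, and fit inhibition curves. Report each IC50 relative to the parent's, giving a lower bound if inhibition never reaches half. The poor competitor can be read as binding protein G more weakly under these conditions.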